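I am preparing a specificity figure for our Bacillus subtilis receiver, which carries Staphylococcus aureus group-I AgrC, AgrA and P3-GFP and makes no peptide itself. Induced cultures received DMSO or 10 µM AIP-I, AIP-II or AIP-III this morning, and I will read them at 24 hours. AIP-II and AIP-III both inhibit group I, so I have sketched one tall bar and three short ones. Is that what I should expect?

Your signal combines basal AgrA activity with AgrC signalling in a foreign host, where responses can change in size and direction. Expect AIP-I to reach only about twice vehicle. AIP-III will probably activate too, giving roughly 70% of that increase, while AIP-II should fall below vehicle.

Use AIP-I versus AIP-II to show specificity. Plot (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), where F is blank-corrected fluorescence per OD600, and keep negative values. Then test AIP-III against AIP-I, and confirm its inhibition in an S. aureus reporter.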